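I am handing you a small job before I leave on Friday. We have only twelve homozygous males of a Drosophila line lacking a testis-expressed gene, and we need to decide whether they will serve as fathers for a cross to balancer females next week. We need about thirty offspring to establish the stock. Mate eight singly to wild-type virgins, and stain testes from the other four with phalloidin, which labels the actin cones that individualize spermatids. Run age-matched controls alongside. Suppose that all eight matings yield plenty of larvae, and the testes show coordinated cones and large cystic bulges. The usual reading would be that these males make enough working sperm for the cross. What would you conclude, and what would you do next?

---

What we need from these males is about thirty offspring, so let's ask whether those results could look good while that cross still fails.

The staining is the weaker evidence. Phalloidin shows that cones assemble and travel together, and the cystic bulge normally grows as they collect cytoplasm, so a large bulge is not in itself a defect. Still, normal-looking cones cannot prove that sperm finish individualizing, swim or get stored by the female. If we had only the pictures, I would hesitate. But all eight matings produced plenty of larvae, which requires every one of those steps to work well enough.

Could the larvae have other fathers? The females were virgins, and an occasional collection mistake would not explain eight productive vials out of eight. Could the sperm fertilize eggs but leave the embryos unable to develop? Some paternal-effect mutants do that, but they typically fail before hatching, and these offspring have hatched. Later death is unlikely too, since the offspring carry a working copy of the gene from their mothers, as they should in the balancer cross.

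Then there is the change of partner and the wait. Balancer females are often less productive than wild type, but a fertile pair ordinarily gives dozens of offspring, and we have eight fathers to supply thirty between them. Males remate readily and normally remain fertile for weeks. This mutation could conceivably cause an early decline, but nothing suggests one, and the stained testes show further sperm being made. Dissection costs us four males, while the mating test leaves us the very eight whose fertility we have demonstrated.

I would conclude, with high confidence, that these males make enough working sperm for our purpose. That does not establish that the gene has no role in fertility, but the stock does not depend on that question, and no further assay would change the decision. I will keep the eight proven fathers and cross them to virgin balancer females next week as planned.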